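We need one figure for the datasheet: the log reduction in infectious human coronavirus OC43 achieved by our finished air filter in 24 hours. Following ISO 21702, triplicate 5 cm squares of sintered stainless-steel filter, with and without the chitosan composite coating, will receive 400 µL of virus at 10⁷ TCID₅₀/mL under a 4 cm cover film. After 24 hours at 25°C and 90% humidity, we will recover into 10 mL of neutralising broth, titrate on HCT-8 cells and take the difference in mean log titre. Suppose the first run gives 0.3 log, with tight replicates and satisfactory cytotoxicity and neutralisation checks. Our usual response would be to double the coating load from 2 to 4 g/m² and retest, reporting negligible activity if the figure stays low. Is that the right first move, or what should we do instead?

The titration measures infectious virus that comes back off a coupon, and 0.3 log says only that coated and uncoated coupons returned similar amounts. That could happen because both left the virus intact or because both lost nearly all of it.

Cell toxicity and continued killing in the broth are covered by the satisfactory checks. Random scatter is unlikely to conceal a large effect with tight replicates, although titres near the detection limit can also agree closely. Drying should be limited by the film and high humidity.

The uncoated reference is the unresolved problem. ISO 21702 is intended for nonporous surfaces, whereas sintered steel can draw the inoculum into pores with a large internal area. Virus could be retained there or inactivated on the metal over 24 hours. Any loss common to both sets cancels in the subtraction, and a large loss could leave little room to detect the coating's action. Neither is established, but doubling the load would not reveal them. Moreover, the steel is part of the product, so the present comparison measures the coating's added benefit, while the datasheet asks about the finished filter.

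The absolute titres can begin to settle this. Each coupon receives 4 × 10⁶ TCID₅₀, so complete recovery into 10 mL would give 4 × 10⁵ per mL. Uncoated values near that would support weak activity, whereas values far below it would leave natural decay, retention and inactivation to be separated.

It is therefore clear that 0.3 log alone cannot justify reformulating or reporting negligible activity. Keep the load at 2 g/m² and repeat with an inert, nonporous reference, recovering from every material immediately and at 24 hours. Report the finished filter against that reference, calling the result inactivation only if recovery is adequate, ideally with viral RNA confirming that particles still wash out at 24 hours.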